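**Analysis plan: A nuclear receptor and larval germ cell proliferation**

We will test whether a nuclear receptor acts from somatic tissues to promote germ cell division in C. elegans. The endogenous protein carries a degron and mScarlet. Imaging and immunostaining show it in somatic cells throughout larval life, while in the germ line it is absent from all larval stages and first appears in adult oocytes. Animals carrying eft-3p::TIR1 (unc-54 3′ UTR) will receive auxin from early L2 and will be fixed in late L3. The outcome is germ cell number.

**Rationale.** We will interpret this treatment as somatic depletion. That reading is unsafe when germ cells contain the target during exposure, because this driver can strongly deplete germline protein as well. Such experiments need germ cell measurements of the target and a comparison of germline-only with single-tissue somatic depletion. Our treatment ends in L3, well before the receptor appears in the germ line. There is therefore no germline pool to lose, and the standard design is sufficient.

**Procedure.**

1. We will assign synchronized tagged larvae, with or without TIR1, to auxin or control plates. All four groups will be grown in parallel on each of several independent days.

2. We will confirm somatic depletion in live siblings imaged with identical settings. The fraction remaining will be (test − background)/(reference − background), with tagged animals lacking TIR1 as the reference and untagged driver animals as the background. Untreated driver animals will be included to detect degradation without auxin.

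3. We will stage larvae by vulval precursor divisions, so that general developmental delay is not mistaken for reduced proliferation. A scorer blind to group will count DAPI-stained germ nuclei.

4. We will estimate the auxin effect in TIR1 animals minus the auxin effect in animals without TIR1. We will report this difference with a confidence interval, accounting for variation among plates and days.

**Interpretation.** A reduction that depends on auxin and TIR1, together with confirmed depletion, will be reported as a non-autonomous requirement for the receptor in larval germ cell proliferation. We will not assign it to a particular somatic tissue, since the driver acts broadly.

**Scope.** Evidence for germline depletion by this driver is sparse and varies between laboratories. Anyone extending the treatment into adulthood should check receptor levels in oocytes directly. The present larval experiment will proceed without additional drivers.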